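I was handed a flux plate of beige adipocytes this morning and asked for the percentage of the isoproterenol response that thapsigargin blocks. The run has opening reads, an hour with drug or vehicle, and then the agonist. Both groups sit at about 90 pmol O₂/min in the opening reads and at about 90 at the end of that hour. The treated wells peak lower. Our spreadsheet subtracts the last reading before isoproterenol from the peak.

Traces like these are built in stages. The cells start at a resting rate B, settle at D after the first injection, and climb to a peak P with the agonist. The spreadsheet calls P − D the response.

That would mislead me if thapsigargin had raised resting respiration, since a higher starting point shortens the climb even when the peak stays put. I would then have to measure from B. Here, though, B and D are both about 90 in each group. P − D equals P − B, and the smaller response comes from a peak that really is lower.

So I will use the spreadsheet as it stands. With group means, the percentage blocked is 100 × [1 − (P − D)drug / (P − D)vehicle], and I will send the full traces along with it.

As with any inhibitor, I want to see that the treated cells are viable before I interpret the loss. If they are, I can report that this part of the response plausibly depends on SERCA.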